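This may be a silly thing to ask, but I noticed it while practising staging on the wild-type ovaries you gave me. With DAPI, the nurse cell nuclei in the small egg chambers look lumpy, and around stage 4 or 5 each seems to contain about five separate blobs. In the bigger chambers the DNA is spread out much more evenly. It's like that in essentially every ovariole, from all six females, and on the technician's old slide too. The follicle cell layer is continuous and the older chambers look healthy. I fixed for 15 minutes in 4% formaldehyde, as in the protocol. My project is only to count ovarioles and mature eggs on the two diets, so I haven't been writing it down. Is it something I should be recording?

No, you needn't record it. You've spotted a normal step in nurse cell development. Nurse cells copy their DNA repeatedly without dividing, and at first the copies stay together. Around stages 4 to 5 they form five blobs, one for each major chromosome arm (X, 2L, 2R, 3L and 3R). By about stage 6 the copies disperse, giving the more even staining you see in bigger chambers.

Your fixation is fine, and this doesn't affect your ovariole or mature egg counts, so carry on as planned. It's also a handy staging landmark, since a chamber with five distinct blobs per nurse cell nucleus is usually no older than stage 5.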